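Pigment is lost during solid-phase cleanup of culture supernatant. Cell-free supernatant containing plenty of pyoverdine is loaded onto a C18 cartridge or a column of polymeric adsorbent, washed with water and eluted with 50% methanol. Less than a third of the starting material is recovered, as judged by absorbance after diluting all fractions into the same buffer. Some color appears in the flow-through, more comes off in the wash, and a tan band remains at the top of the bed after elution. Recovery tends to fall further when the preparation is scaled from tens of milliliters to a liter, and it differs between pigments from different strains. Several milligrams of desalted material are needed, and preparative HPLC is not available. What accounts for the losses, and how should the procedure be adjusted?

The main loss is probably breakthrough. Pyoverdines are very polar, retention varies with their peptide, and larger loads overwhelm the bed. The tan band is probably mostly other material.

1. Adjust the supernatant to pH 6 and use XAD-4, starting with 200 to 300 mL per liter. Wet it with methanol, rinse with water and keep it wet.
2. Load at about two bed volumes per hour and reapply the flow-through.
3. Wash with only two or three bed volumes of water, saving the washes.
4. Elute with 50% methanol, then 80%, evaporate below 40 °C and freeze-dry.

Pilot each strain, measuring every fraction to locate the losses. If breakthrough persists, try an HLB-type cartridge, acidifying the load to pH 3 and washing with 0.1% formic acid.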